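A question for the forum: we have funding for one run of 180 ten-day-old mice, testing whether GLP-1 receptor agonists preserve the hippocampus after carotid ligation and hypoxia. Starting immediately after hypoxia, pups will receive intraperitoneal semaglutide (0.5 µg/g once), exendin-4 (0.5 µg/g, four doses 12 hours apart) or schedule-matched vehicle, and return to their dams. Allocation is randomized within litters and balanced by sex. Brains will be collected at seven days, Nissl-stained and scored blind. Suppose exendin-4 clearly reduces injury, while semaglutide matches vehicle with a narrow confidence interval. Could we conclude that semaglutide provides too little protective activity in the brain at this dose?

Your randomization, blinding and narrow interval would make bias or low power poor explanations, and exendin-4 would show that the model can detect protection. The question is whether no net benefit means too little activity in the brain.

A single injection is not necessarily too brief. Both drugs are given at about 120 nmol/kg, and semaglutide's half-life in adult mice is, from memory, around seven hours, so it should be present through much of the secondary injury. Albumin binding might restrict its entry into the brain, but that would be one reason for your conclusion to be true.

The same exposure matters outside the brain, however. As I recall, a few nmol/kg suppresses feeding in adult mice. Your dose is roughly five halvings above that, so it could reduce suckling continuously for a day and a half, possibly longer with neonatal clearance. A pup weighs about 5 g, has small reserves and gets all its water and energy from milk. Losing much of a day's intake could cost it something like a tenth of its weight relative to littermates, with dehydration and altered glucose supply just as hippocampal cells are dying. That could plausibly shift injury as much as the drug's protection does, although the direction is uncertain because ketosis and cooling can protect.

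Exendin-4 does not control for this. It also suppresses feeding, but its much shorter half-life should allow some recovery between doses. Vehicle pups feed normally, and sharing a dam does not equalize intake. By day seven, catch-up growth could hide the episode, and Nissl scores cannot separate absent protection from protection offset by systemic harm.

So you could conclude that this semaglutide regimen gives no useful net protection, but attributing that to insufficient brain activity carries a real risk of being wrong. With only one run, I would give all arms the same scheduled milk and fluid support, and record weight, glucose and temperature over the first 72 hours. Your interpretation becomes reasonable if those stay comparable across arms.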